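A label inside a living cell can compensate for the defect under study. In yeast, a tagged piece of the prion protein Sup35, added to track its aggregates, can abolish the enlargement caused by a mutation. It possibly draws in extra chaperones that fragment them. Any label that joins a working structure might similarly conceal a difference.

**Worked case**

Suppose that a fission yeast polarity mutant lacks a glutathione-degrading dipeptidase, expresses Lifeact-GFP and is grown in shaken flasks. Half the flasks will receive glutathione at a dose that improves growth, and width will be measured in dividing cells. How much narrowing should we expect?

Here too a label joins the affected structure, and may ease its defect. Lifeact takes the fragment's place, and cell width replaces aggregate size. Expect possibly little or no narrowing, even if glutathione works. The deletion can expose an effect of intact glutathione, but Lifeact can partly correct shape beforehand and so may hide it again.

Because this rests on one mutant, test it before interpreting a negative. Grow the double mutant and wild type with and without reporter and supplement, stain with calcofluor, and measure width at the septum. Masking should appear as a narrower untreated baseline and a smaller response in tagged mutants. If either appears, use untagged cells for shape and phalloidin for actin.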